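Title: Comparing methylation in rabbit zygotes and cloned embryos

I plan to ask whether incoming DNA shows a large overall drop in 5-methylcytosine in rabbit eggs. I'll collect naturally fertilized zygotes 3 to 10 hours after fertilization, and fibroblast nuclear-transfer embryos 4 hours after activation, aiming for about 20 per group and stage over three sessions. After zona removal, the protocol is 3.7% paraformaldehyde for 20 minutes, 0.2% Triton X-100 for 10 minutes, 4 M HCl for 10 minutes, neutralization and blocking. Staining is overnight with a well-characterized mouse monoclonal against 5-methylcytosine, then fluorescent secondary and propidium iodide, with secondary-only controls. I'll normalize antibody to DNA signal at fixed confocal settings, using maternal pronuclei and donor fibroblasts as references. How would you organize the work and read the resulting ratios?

Let's start with what could make a nucleus falsely dim. Could the antibody miss methylated DNA? It recognizes the modified base after acid denaturation, and each maternal pronucleus gives us a positive control in the same egg. We'd need a severalfold selective failure to mimic a large drop, which is unlikely, especially if early paternal pronuclei stain well.

Next, our denominator matters. Propidium iodide also binds RNA and stains denatured DNA less well, so we'll include RNase and keep acid timing identical. Shared effects largely cancel, and integrating background-subtracted signal through each whole nucleus handles swelling.

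So we can go ahead. We'll process stages, clones and fibroblasts together each session, bin zygotes by pronuclear stage, and assign parentage by size and polar body position. We'll divide paternal antibody-to-DNA ratios by maternal ones, and clone ratios by donor ones, treating the latter as rougher because the specimens differ.

Values staying near one mean no large drop. A progressive fall to half or less, with steady references, means substantial 5-methylcytosine loss, which includes oxidation to hydroxymethylcytosine. We'll call it replication-independent only if it precedes DNA synthesis or clearly exceeds twofold, and our clone result applies only to four hours.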